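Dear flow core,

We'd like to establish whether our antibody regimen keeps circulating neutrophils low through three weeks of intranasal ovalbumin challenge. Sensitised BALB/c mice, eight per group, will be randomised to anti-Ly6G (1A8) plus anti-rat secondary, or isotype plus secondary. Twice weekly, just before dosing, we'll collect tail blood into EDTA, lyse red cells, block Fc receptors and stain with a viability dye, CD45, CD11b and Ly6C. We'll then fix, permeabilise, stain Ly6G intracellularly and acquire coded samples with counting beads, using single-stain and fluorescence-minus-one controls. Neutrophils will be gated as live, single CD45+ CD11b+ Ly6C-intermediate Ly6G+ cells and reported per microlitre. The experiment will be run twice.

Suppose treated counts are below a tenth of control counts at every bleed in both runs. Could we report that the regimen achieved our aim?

What worries me first in a depletion experiment is that surviving cells might simply become invisible. Ordinary Ly6G gating needs a free surface epitope, and injected 1A8 occupies it, so coated neutrophils can appear to have vanished. Here, though, Ly6G is stained after fixation and permeabilisation. That exposes an internal pool which the injected antibody has largely been unable to block, so surviving cells should remain detectable.

Next I wonder whether the replacement cells would still fall inside the gate. Depletion draws younger neutrophils from the marrow, and these can carry less Ly6G. However, cells mature enough to circulate generally express it, and the gate asks for positivity against a fluorescence-minus-one control rather than high brightness. I doubt that dim cells would account for a tenfold gap. Ovalbumin challenge will also raise eosinophils, which overlap with neutrophils in CD11b and Ly6C, but requiring Ly6G should exclude them. Counting beads prevent that expansion from creating a false fall in neutrophils through changing percentages.

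The anti-rat secondary could in principle interfere with rat staining antibodies. Most plasma is removed during lysis and the usual washing, however, and the controls receive the same secondary, so this is an unlikely explanation for the difference.

Timing matters too, because three weeks is long enough for increased marrow output or an immune response against rat antibody to erode depletion. Bleeding just before dosing samples the point at which rebound is most likely, and doing so throughout the challenge would expose a late failure. Neutrophils might persist in lung or marrow, but your question concerns only the circulation.

I would go ahead as planned. If both runs give that result, I am fairly confident you can report that the regimen kept circulating neutrophils below a tenth of control counts at every pre-dose sample across the three weeks. The risk that masking or unobserved rebound overturns that reading seems low, because your staining and sampling schedule already address both.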